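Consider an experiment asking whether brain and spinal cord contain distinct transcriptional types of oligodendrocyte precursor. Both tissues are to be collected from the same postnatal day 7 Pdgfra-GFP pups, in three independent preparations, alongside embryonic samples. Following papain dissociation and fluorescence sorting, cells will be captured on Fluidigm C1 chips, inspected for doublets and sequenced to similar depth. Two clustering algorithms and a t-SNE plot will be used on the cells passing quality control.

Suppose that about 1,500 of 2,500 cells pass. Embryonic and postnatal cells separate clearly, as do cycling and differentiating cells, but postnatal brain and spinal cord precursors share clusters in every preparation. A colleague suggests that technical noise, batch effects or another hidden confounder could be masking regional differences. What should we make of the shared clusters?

Your colleague's suggestion is best weighed by asking what it would take to merge two distinct cell types. Batch effects usually pull samples apart. To bring these together, they would have to cancel the regional differences across many genes, and do so in three independent preparations. With tissues from the same pups, handled alike and sequenced to similar depth, that is implausible.

Noise can blur differences, and C1 data do miss many weakly expressed transcripts. However, the same data resolve developmental age, cycling and differentiation, so regional types with comparably broad programmes should have appeared. A difference confined to a few genes, such as residual Hox expression in the cord, could easily fail to drive clustering. That limits the resolution of your claim without making the mixing an artefact.

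The other possibility is selective loss, since about 40% of cells failed quality control, and dissociation and capture also favour some cells. To explain the result, those steps would have to remove a region-specific type almost entirely in every preparation while sparing the shared one. That could happen to a rare or fragile subset, but nothing here suggests it for a major population. Similar pass rates in the two tissues would be further reassurance.

I would take the shared clusters at face value: at postnatal day 7, Pdgfra-GFP precursors from brain and spinal cord are transcriptionally very similar, with no evidence of distinct major regional types at this resolution. Their variation mainly reflects cell cycle and differentiation state. You can look for subtler differences by comparing regions within the precursor clusters, paired by preparation, but finding a handful of genes would not overturn that conclusion. Just avoid extending it to a claim that the cells are identical or functionally interchangeable.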